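When the portion we can see changes, we are liable to announce that the whole has changed. In young minipigs, the skull remodels while the brain tilts beneath it. Months later, a surgical opening frames different cortex, and labelled sites near its outer edge can lie under bone, as though the label had failed. Any viewing window can slide over its subject like this.

**Exercise**

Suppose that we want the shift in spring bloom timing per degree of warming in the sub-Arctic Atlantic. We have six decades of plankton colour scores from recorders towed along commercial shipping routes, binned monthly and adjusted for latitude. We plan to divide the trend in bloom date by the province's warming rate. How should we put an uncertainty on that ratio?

**Solution**

The numerator comes through a movable window, while the denominator describes a fixed whole. If the window travels, the numerator mixes differences between places with change over time.

The routes are the skull opening, and the province is the brain. A timing shift caused by visiting other waters would be credited to warming, and no error bar would reveal it. A surgeon can widen the hole, but we cannot recover unsampled years, so our claim may have to shrink.

Sub-Arctic recorder locations show no warming although the province warms, even allowing for latitude and month, probably because routes move. Before calculating any interval, use one gridded product to fit temperature = month + centred latitude + year twice: for the sampled cells and months, weighted like the colour scores, and for the full grid. Compare the year slopes with their intervals. If they disagree, withhold the per-degree ratio and report the timing trend for the sampled locations only.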